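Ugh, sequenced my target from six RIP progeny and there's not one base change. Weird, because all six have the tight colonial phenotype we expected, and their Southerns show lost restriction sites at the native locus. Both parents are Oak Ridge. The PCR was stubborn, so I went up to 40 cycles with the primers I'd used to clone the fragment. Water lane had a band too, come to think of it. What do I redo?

Redo the PCR. You probably sequenced contaminating plasmid or old amplicon, given that water band. The phenotype and Southerns suggest RIP worked, and your cloning primers may no longer match the mutated DNA.

1. Use fresh reagents and filter tips, away from the plasmid bench. Re-extract DNA if it was handled there.
2. Design primers 200 to 500 bp outside the duplicated segment, so only the native locus amplifies.
3. Run 30 to 32 cycles with parental and water controls. If it's stubborn, extend at 62 to 65°C for longer, since RIP leaves DNA AT-rich, or move the primers farther out.
4. Sequence once the water is blank, looking for C-to-T or G-to-A changes.

Keep all six strains, as the cross shouldn't need repeating.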